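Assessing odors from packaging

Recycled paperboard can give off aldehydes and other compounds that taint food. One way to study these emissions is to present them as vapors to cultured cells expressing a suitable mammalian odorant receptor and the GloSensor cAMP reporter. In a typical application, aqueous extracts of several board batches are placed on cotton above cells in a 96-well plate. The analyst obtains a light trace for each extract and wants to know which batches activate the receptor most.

A fair comparison requires an adequate and uniform depth of culture medium. Many packaging odorants dissolve poorly in water, which invites the analyst to leave only a film for them to cross. This tends to defeat its purpose. Wells holding 20 µL can be about threefold less responsive than wells holding 50 µL, and hydrophobicity offers no protection. Faster transport helps only if the detector keeps working equally well. Evaporation, osmotic stress and a smaller substrate supply may each impair it, although their roles remain uncertain.

Proceed in the following order.

1. Supply the reporter with substrate by giving the cells 4% GloSensor reagent in CO2-independent medium for two hours at 37 °C.
2. Bring every well to 50 µL, a depth of roughly 1.6 mm. Measure this carefully, since an underfilled well can make an odorous batch look clean.
3. Fit 7 mm cotton balls without touching the medium, and rest the plate inside the instrument for 20 minutes.
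4. Deliver 150 µL of extract to each ball, using a known agonist at 100 µM as an initial reference. Record for 60 minutes, once every five seconds.
5. Treat separate balls with forskolin, which cannot travel as vapor. Activation beneath them points to dripping or wicking.
6. Subtract the time course of equally filled unstimulated wells and compare the resulting peaks. Review resting luminescence before trusting any ratio.

Support for 50 µL comes from a limited range of conditions, and deeper layers may perform better. Before screening batches, run the reference agonist at 10 µL intervals on both sides of that value, as cotton clearance permits. State each background-corrected peak as a percentage of the one at 50 µL, and repeat on at least three independent occasions. Include companion wells dosed directly with forskolin to a common final concentration. A loss at low volume in these wells suggests a problem with the cells or reporter rather than with vapor entry. Then hold the selected volume for the entire screen.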